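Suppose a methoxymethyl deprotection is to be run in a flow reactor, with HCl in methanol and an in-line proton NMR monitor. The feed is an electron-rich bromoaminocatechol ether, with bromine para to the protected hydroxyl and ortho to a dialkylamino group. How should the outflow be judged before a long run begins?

In a flask, methanolic HCl replaces some of this substrate's bromine with hydrogen and some with chlorine. Chlorine leaves the aromatic splitting unchanged, so if flow behaves likewise, the monitor could mislead.

Mass separates them. Losing bromine-79 and gaining hydrogen subtracts 78, while gaining chlorine-35 instead subtracts 44. Analyze a few milligrams of worked-up outflow beside the feed by liquid chromatography–mass spectrometry, measuring from the deprotected bromide's ion.

If conversion is complete and neither forms, keep HCl. If either forms, switch to batch deprotection with HBr, slowly adding 4 equivalents of acetyl bromide in methanol at −60 °C before warming.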